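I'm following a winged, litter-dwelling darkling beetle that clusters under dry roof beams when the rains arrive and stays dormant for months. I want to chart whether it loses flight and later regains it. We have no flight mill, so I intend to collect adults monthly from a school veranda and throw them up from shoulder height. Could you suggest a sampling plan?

Change the stimulus first. Dormant darklings may ignore a throw despite being able to fly, giving you months of false zeros. Exploit their search for dryness by resting an earthen tile mid-tray, with water halfway up it and its top wet. Add about 20 randomly picked adults, whose way off is now by air. Record fliers out of those tested monthly until after arousal, counting water entries separately. Evidence covers only one species, so pilot this alongside tossing on separate dormant groups, and fix a waiting time well past the slowest takeoff.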